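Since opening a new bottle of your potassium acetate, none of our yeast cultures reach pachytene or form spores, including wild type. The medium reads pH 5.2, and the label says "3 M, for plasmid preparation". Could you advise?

That bottle is very likely the cause. Potassium acetate for plasmid preparation is a neutralisation buffer containing a good deal of acetic acid, so it is unsuitable for sporulation as supplied. At pH 5.2, about a quarter of the acetate is undissociated acid, which enters and acidifies the cells. Yeast need neutral to mildly alkaline medium to enter meiosis, which explains why your wild type fails too.

Please remake the medium from solid potassium acetate, at 10 g per litre for 1% or 20 g for 2%, according to your protocol. Add your usual supplements, sterilise it and check that the pH is about 7 or slightly higher. Replace any presporulation medium, such as YPA, and any plates made from the same bottle.

If you need to start before you can get the solid, dilute 34 mL of the stock into about 900 mL of water, adjust to pH 7 with KOH, make up to a litre and filter sterilise. Treat this as a stopgap, because these buffers are often 3 M in potassium but about 5 M in total acetate, so the result may be nearer 1.6% than 1%. First check that the label lists no other ingredients, since some kit neutralisation buffers contain guanidine and cannot be used.

To confirm the cause, split a fresh wild-type preculture between the suspect and new media, and shake well at 30°C. SK1 should show plenty of asci in the new medium by 24 hours, while other backgrounds may need three to five days. Start your experiments again from fresh colonies, as the acid-exposed cultures will not give reliable timing. If both flasks fail, check growth on glycerol, because cells must respire to sporulate.

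The bottle should still be fine for plasmid preparations. If you ordered the solid or a neutral solution, send us the order and lot numbers so that we can look into it.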